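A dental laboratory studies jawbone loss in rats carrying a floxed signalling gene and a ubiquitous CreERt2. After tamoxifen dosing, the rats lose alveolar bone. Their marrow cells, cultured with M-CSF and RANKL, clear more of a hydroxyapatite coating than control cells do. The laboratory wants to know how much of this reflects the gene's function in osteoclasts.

Extra clearing is the sum of what gene loss does inside the cells and what living in a mutant rat did to them. One measurement cannot separate two terms, and the second could supply everything.

Make that term zero by isolating macrophages from undosed rats. Split them between 4-hydroxytamoxifen and vehicle, confirm deletion, and differentiate. The resulting difference contains gene and drug effects, so subtract the corresponding Cre-negative difference. What remains estimates the intrinsic contribution under these conditions. Evidence for carry-over comes from limited mouse work, and this comparison checks it in rats.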